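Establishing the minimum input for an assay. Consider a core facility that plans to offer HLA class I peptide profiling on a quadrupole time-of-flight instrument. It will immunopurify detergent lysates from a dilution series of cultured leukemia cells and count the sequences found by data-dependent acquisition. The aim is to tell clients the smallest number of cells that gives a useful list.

A dilution series measures the limits of the cleanup as well as those of the sample. Conventional C18 desalting carries over polymers and detergents, which suppress peptide ionization and compete for fragmentation. Suppression occurs in the electrospray source, ahead of any mass analyzer. A point that yields almost nothing can contain hundreds of identifiable peptides, making the apparent cell requirement too high.

Hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA) removes these contaminants. Heavily contaminated class I preparations from cell lines give about threefold more identifications than with C18, although the factor varies.

A rinsed tip containing 10 µl PHEA is equilibrated twice with 90% acetonitrile, 20 mM ammonium formate, pH 3. Dried peptides are dissolved in 10 µl of 200 mM ammonium formate, diluted with 90 µl acetonitrile and loaded. The tip is washed with 100 µl equilibration solvent and eluted twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

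The facility should clean every dilution on PHEA and set its minimum input from that curve.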